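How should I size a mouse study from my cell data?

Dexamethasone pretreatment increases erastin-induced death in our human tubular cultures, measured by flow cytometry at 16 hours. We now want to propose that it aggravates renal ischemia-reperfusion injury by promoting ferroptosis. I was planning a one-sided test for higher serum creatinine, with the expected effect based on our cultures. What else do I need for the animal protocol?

Extend the culture experiment before committing to a direction of effect. Cells that look sensitized at 16 hours can look protected by 24, so your hypothesis could be backwards. The likely reason is that dexamethasone drains glutathione while also inducing ferritin through its receptor, leaving less iron available for lipid peroxidation. That mechanism is unproven, and the reversal is established in only one line.

Hold pretreatment fixed and collect samples from the first deaths through extensive control death. Compute R = viability with steroid and erastin / viability with vehicle and erastin for each replicate at each time. R reliably below 1 early and above 1 late, together with a treatment-by-time interaction, establishes reversal in your cells. Pair both phases with glutathione, ferritin and labile iron assays, including steroid alone. Confirm late protection using LDH release and C11-BODIPY.

Then plan two-sided animal comparisons. Take variability from your surgical model and power for the smallest meaningful difference, because a culture effect does not convert into creatinine units. Score tubular death, renal function and inflammation separately, since less tubular death need not improve creatinine or urea.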